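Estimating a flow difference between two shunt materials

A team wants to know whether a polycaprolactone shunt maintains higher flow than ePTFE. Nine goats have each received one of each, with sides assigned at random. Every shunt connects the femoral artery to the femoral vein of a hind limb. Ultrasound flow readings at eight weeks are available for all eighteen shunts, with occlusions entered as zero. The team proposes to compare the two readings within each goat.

Write each reading as y = m + g + e, where m is the material's mean flow, g is the goat's contribution and e is the remaining variation. Subtracting the control reading from the test reading cancels g, leaving d = (m_test − m_control) + (e_test − e_control). Randomizing sides makes the last term average to zero, provided pairs are not selectively lost.

That condition can fail with bilateral carotid-to-jugular shunts. Either material may constrict its vein, both jugulars may narrow in about a month, and brain edema then removes badly affected goats. Such work calls for one graft and a preserved opposite jugular. Support for this is limited and varies among laboratories, so anyone using the neck should check both outflows by imaging.

Here the shunts empty into femoral veins, leaving drainage of the head intact, and all nine pairs are present. The ordinary paired analysis therefore stands.

Calculate the nine differences, their mean D and their standard deviation s. If the differences are roughly normal, the 95% confidence interval is D ± 2.306 × s/√9. An interval wholly above zero favors polycaprolactone.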